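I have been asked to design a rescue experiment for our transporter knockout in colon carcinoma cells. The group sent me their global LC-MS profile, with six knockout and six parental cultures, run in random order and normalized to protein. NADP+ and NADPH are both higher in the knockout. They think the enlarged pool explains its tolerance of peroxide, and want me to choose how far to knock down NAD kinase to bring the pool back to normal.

My whole design assumes the pool rose. If it fell, I would be deepening the change. Generic extraction lets these cofactors degrade and interconvert, and the knockout could alter losses or ion suppression enough to flip the sign. Six replicates would share that bias. How often this happens is unknown, so I need our own check.

I'll look for disagreement from nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. Even if they agree, I'll grow five fresh cultures per line, plus protein wells.

I'll extract in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, allow three minutes on ice, and neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL. After a cold spin, I'll run targeted LC-MS that day against fresh curves for each form. Separate spikes into both lines' extraction solvent will reveal conversion and whether recovery differences are well below the effect.

The validated sum per milligram of protein decides the rescue. I'll titrate the knockdown only if that sum is elevated.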